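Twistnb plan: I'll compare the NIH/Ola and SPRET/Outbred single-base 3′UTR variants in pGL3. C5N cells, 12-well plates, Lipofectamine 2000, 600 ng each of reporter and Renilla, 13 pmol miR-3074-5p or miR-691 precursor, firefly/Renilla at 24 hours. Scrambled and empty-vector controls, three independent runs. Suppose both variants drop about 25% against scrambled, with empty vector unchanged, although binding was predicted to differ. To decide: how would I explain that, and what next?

Suppose we call the variants equivalent and are wrong. What would our controls have missed? The unchanged empty vector argues against effects on the backbone or Renilla, but it can't tell us whether excess microRNA drove both a strong and a weak site to maximal repression.

Assuming about 1 mL per well, we have roughly 13 nM precursor, an ordinary dose, against plenty of reporter. To hide a large difference, even the weakened site would have to be nearly saturated. That is possible for a subtle affinity change, but unlikely if the base really destroys the site. Timing is a smaller worry, since reporter and precursor arrive together and repression is already measurable at 24 hours.

We would therefore read this as modest, insert-dependent repression that the single base doesn't appreciably alter. Predicted binding differences often have little functional effect, because pairing tolerates the change or a shared site does the work. Next, we can mutate the predicted seed match in both constructs if locating the site matters, adding a lower dose if subtle differences are of interest. Otherwise, we should deprioritise these microRNAs as explanations for a Twistnb strain difference and move to other candidates or variants.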